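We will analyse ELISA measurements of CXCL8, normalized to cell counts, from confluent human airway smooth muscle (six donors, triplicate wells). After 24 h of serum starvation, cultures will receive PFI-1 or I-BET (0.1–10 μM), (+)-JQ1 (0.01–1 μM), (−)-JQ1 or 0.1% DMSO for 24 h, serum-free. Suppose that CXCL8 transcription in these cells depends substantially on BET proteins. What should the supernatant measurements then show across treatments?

Your final number begins as CXCL8 mRNA, which is translated, secreted, accumulated in the medium and divided by a cell count. The transcript is normally short-lived and smooth muscle stores little of the protein, so reduced transcription should reach the supernatant within a few hours. Some CXCL8 will stick to matrix or plastic, be taken up or be degraded, but those fractional losses should be similar across treatments.

Protein secreted during starvation could blunt the effect if it stayed in the well. Replacing the medium at dosing removes that background, leaving only a modest contribution from existing mRNA. Unstimulated airway smooth muscle generally secretes enough for ELISA, although the most inhibited wells may approach the assay's lower limit.

Toxicity could also lower secretion, but to mimic a substantial effect it would have to disable much of the monolayer while leaving those cells in your count. That is unlikely in confluent, quiescent cultures over 24 hours at these doses. BET inhibitors mainly slow proliferation in such cells, and normalization covers modest cell loss. A viability reading at the highest doses is sufficient.

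You should therefore see a concentration-dependent fall in CXCL8 per cell with PFI-1, I-BET and (+)-JQ1, while (−)-JQ1 stays near DMSO. I would expect (+)-JQ1 to be most potent, acting at roughly tens to hundreds of nanomolar, with I-BET and PFI-1 needing high nanomolar to low micromolar concentrations. Suppression should be substantial but incomplete, and clearest relative to each donor's own vehicle wells.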